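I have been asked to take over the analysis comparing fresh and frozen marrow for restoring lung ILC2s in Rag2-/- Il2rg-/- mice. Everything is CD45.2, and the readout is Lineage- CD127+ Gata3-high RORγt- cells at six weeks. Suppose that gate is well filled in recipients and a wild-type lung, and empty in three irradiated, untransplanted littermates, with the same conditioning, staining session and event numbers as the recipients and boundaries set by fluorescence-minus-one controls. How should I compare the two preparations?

Most people would simply count the Gata3-high cells and call them donor ILC2s. Before I do the same, I should ask whether the hosts could have supplied any.

They can in some colonies, where untransplanted lungs of this strain hold a few Gata3-high cells that express neither ST2 nor CD25. With a shared CD45 allele, those would slip into my donor total, and I would consider requiring both markers. Because the picture changes from lab to lab, what counts is a check on our own animals.

The littermates are that check. They had the same irradiation, so they represent the right baseline. They were acquired just as deeply, so rare cells had an equal chance to show up. The wild-type lung tells me the stain worked. An empty gate under those conditions means host background is negligible beside well-reconstituted recipients, and I have no reason to narrow the gate or genotype anything.

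I will compare Gata3-high cells per lung between fresh and frozen marrow, treat them as donor-derived, and plot the littermates alongside.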